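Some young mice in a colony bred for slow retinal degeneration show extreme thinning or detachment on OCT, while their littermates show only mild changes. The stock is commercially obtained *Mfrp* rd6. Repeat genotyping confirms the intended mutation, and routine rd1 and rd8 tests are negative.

Suspect *Pde6b* rd10, which can erase the outer nuclear layer by six weeks in homozygotes. Repeating the rd1 test cannot help, because it examines exon 7 and rd10 lies in exon 13. Amplify and Sanger sequence exon 13 for c.1678C>T in founders, breeders and affected pups. Keep only noncarrier rd6 homozygotes for breeding, since carriers show no detachment to warn you. Scan subsequent litters at four and six weeks for defects the panel omits. How often rd10 occurs is unknown, so confirm it before assigning blame.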